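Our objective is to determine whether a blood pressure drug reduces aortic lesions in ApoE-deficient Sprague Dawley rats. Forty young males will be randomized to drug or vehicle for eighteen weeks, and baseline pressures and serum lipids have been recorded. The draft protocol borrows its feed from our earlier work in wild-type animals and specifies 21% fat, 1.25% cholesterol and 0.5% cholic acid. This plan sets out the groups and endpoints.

ApoE-deficient rats can all die within two weeks on this feed, without warning and apparently of pulmonary edema, while wild-type animals remain well for months. The draft could therefore leave nothing to analyze, and we will substitute a cholate-free Western diet, subject to a survival pilot. Reports from other laboratories are inconsistent, so the pilot will check tolerance in our own line.

Four knockouts will receive the substitute for at least four weeks while the remainder eat chow. Staff will record respiration and activity morning and evening from day one. Lipids will be assayed at baseline, on day five and weekly. A continuing steep rise will end feeding, and rats with labored breathing will be euthanized. Casualties will undergo prompt necropsy of the lungs, right ventricle, aorta and kidneys, with edema or emboli disqualifying the diet.

The main study will include chow groups and continued monitoring, because later deaths remain possible. Its primary outcome will be 100 × Oil Red O-stained plaque area / root area, averaged over ten frozen sections about 180 µm apart. We will compare drug and vehicle within each diet.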